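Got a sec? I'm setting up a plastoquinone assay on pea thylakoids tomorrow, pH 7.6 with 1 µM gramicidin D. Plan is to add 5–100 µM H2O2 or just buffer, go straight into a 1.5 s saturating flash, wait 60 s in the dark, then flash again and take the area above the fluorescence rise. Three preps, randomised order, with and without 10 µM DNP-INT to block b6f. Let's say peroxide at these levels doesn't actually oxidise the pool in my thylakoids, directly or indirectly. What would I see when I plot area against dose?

The first flash reduces the plastoquinone pool, and the area above the second rise reports how much electron-accepting capacity has returned in 60 seconds. Oxygen reoxidises some of the pool without added peroxide, so the buffer control should have a nonzero area.

A misleading dose response would need peroxide to alter fluorescence independently of the pool. Photosystem II damage is the obvious candidate, since it could slow the rise or lower maximum fluorescence, and neither buffer nor DNP-INT would exclude it. However, exposure here is at most 100 µM for about a minute, almost entirely in darkness. Substantial damage to intact photosystem II generally needs millimolar peroxide, much longer exposure or sustained illumination. It is therefore unlikely to shift the area beyond ordinary scatter. Comparing initial and maximum fluorescence on the second flash across doses provides a check from the same traces.

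The plot should be essentially flat from 0 to 100 µM, at the buffer value, both with and without DNP-INT. The two lines may sit at different heights, because blocking cytochrome b6f changes electron flow out of the pool, but neither should rise with peroxide dose.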